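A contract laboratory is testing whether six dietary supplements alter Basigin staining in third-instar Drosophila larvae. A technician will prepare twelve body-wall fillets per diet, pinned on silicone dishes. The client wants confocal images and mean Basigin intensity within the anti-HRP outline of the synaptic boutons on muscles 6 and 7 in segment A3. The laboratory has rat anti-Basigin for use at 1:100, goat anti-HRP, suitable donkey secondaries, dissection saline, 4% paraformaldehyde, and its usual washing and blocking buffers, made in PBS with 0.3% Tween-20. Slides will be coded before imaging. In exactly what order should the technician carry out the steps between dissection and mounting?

Our buffers all contain detergent, so we should first ask whether permeabilising the tissue changes what is being measured. Basigin is a membrane protein, and if the client wanted only its surface pool, we would have to apply the antibody before any Tween. The request is for mean intensity within the bouton outline, though, with no distinction between surface and internal protein. Fixing first and then staining in Tween suits that, whereas labelling live tissue could cluster or internalise the antigen.

We might wonder whether Tween gives enough penetration, since it is milder than Triton. Muscles 6 and 7 lie exposed on the inner face of a fillet, so their boutons are accessible, and an overnight incubation should suffice. Basigin occurs on both sides of the synapse, and the HRP outline will include some muscle signal, but no ordering of steps would separate those, and the requested measurement does not require it.

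Do the antibodies need to go on sequentially? Rat and goat primaries are distinguishable with suitable donkey secondaries, and anti-HRP recognises a carbohydrate on many neuronal proteins, so we have no particular reason to expect competition. They can go on together. Fixing while the fillets are still pinned keeps the muscles flat, and common timings keep the diets comparable, with slide coding already covering bias at imaging.

I am confident the standard order is right. Treating all diets identically, rinse pinned fillets in saline, fix in 4% paraformaldehyde for 20 minutes, wash three times in PBS-Tween, unpin, and block for an hour. Incubate with rat anti-Basigin (1:100) and goat anti-HRP together overnight at 4°C, then wash three times. Incubate with both donkey secondaries for two hours at room temperature in darkness, wash three times, and mount muscle side up.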